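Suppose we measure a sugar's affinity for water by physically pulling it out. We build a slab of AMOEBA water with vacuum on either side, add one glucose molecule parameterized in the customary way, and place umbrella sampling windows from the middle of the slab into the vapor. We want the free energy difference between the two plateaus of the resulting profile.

That difference is a hydration free energy, and changing the route cannot remove a parameter error. Customary parameters carry hydroxyl oxygen quadrupoles cut to 0.6–0.7 of their gas-phase size, as calibrated for small alcohols. However long you sample, expect a well about 4–6 kcal/mol shallower than the usual experimental estimate, which has its own uncertainty. So reset those quadrupoles to full size before running any windows. That is appropriate for our lone glucose. Load the slab with sugar, however, and the same choice will make your diffusion coefficients worse.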